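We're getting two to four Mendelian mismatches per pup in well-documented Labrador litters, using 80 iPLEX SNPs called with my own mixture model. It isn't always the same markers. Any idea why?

My best bet is that your model is confusing some heterozygotes and homozygotes, or forcing calls on weak signals. Two to four mismatches in 80 is well above what clean iPLEX data should give, and shifting markers suggest a general calling problem.

The quickest test is to call the same spectra in Typer, keep only conservative and moderate calls, and recount. If the mismatches vanish with little loss of call rate, it's the model. Then highlight the offending trios on plots of one allele's peak area against the other's, remembering that the wrong call may be a parent's.

- If strong points sit in sensible clusters with the wrong labels, fix the fit. Allele skew differs by assay, and related dogs often lack a genotype class, so forcing three components can split a real cluster. Fit each SNP across all litters, with priors on cluster positions and empty classes allowed, and require a posterior of about 0.99. Let homozygote means sit away from 0 and 1.
- If homozygotes trail toward the heterozygotes, the absent allele may be picking up area from baseline noise. Subtract each peak's exported area uncertainty from its area, setting negatives to zero, before computing the allele proportion. This can tighten homozygotes while barely moving heterozygotes. Clean panels may gain little, so compare plots both ways.
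- If the points lie near the origin or between clusters, suspect weak reactions and allele dropout, especially with swabs. Add a minimum signal threshold, since a posterior can be confident about noise, and re-extract samples calling below about 90%. Swabs from nursing pups can also carry the dam's DNA, so sample well away from a feed.
- If parent and pup are clean opposite homozygotes, recurring within a family, suspect a null allele from a variant under a primer. Drop or redesign that assay.
- If the calls are strong, repeatable and conflict only with the sire, consider a related male or a mislabelled sire sample. An unrelated dog would usually give more exclusions, but his brother or father could give this few, so resample him and type any other candidates.

If it's still unclear, rerun two or three trios from fresh DNA. Tune the model on duplicate agreement and keep the pedigree as an independent check. Once it's right, most pups should have no mismatches, with an occasional single one.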